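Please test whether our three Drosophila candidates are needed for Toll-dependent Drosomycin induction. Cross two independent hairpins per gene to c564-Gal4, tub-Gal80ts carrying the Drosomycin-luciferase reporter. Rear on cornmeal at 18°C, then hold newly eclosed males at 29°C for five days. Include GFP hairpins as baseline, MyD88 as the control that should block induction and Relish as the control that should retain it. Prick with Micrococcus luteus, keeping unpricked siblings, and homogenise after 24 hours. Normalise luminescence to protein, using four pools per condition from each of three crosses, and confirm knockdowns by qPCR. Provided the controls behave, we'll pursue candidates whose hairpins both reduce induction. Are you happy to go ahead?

For this screen to work, the challenge must activate Toll in the tissue where the hairpins act. Micrococcus luteus carries lysine-type peptidoglycan, which stimulates that pathway, and c564 drives expression in the adult fat body, the main source of systemic Drosomycin. Sampling at 24 hours suits the response. Imd signalling can contribute to Drosomycin expression, but loss of induction with MyD88 knockdown and retention with Relish knockdown would show that the readout is predominantly Toll-dependent.

Temperature control could fail through early leakage or insufficient knockdown. Rearing at 18°C limits developmental effects, however, and five days at 29°C is a reasonable interval for depletion. It also allows most residual larval fat cells to clear. Warmth could affect luciferase or immunity, but the GFP controls share that history. A very stable protein, or one supplied by tissue outside the driver's range, could escape despite a convincing qPCR result. That limits what a negative means without undermining the decision to pursue positives.

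Whole-fly homogenates include constitutive epithelial Drosomycin, but using males avoids the strong signal from female sperm-storage organs, and unpricked siblings reveal the remaining background. Wounding contributes some induction, yet separating it from the bacterial contribution is unnecessary when the MyD88 control establishes pathway dependence. Off-target effects are unlikely to be shared by two independent hairpins, and protein normalisation handles differences in size and extraction. A candidate might lower the signal by generally impairing the fat body, but adult-only knockdown reduces that risk, and resolving the mechanism belongs to the intended follow-up.

The materials suit the assay, and the risk of a misleading shortlist appears low provided the controls behave. There is good reason to be confident in the design, so go ahead as planned.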